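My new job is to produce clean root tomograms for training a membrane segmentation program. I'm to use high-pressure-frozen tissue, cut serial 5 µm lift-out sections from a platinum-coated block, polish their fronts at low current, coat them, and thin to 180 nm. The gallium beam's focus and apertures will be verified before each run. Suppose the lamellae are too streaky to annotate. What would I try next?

A badly tuned beam is what anyone would blame, but the checks before each run should rule that out.

That leaves what the beam encounters. I'd be trying to make a flat wall by cutting down from an unprotected roof. In that arrangement, the roof's unevenness probably ends up as fluting on the wall, and anything deposited on the wall takes on the same flaws.

Are my roofs really unprotected? The block gets platinum, but each section's top comes from inside the block, so yes. The wall is the leading face, and gaps in its coat would start streaks during thinning. Turning the current down further isn't a dependable cure. I'd lose fields of view, or risk teaching the program that stripes are membranes.

My next attempt should therefore put a cap on before any polishing. I'll attach the sections, turn the grid square to the injector, and give the tops about 20 seconds of organometallic platinum. Then I'll polish the fronts through it at 30 kV and 1 nA, return to about 10°, and coat them for about 60 seconds.

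Since success elsewhere has been uneven, I'll judge this on one section. I want to see the cap still present after polishing, no fluting before the second coat, and a gap-free platinum band in the TEM.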